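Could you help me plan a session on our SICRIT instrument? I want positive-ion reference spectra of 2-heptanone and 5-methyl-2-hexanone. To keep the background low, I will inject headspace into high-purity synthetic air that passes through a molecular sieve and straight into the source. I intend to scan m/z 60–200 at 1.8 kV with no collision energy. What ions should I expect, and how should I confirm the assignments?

Lower your scan limit to m/z 10 and run a blank first. Your window would hide both the reagent ions and most of the product signal. If you see 29 with 30 and 32, and few water clusters at 37 and 55, expect fragments to dominate over MH⁺ at 115 or NO⁺ adducts at 144.

The 29 ion is probably N₂H⁺. Protonating a ketone with it releases the difference in proton affinities, about 320–350 kJ/mol, which causes almost complete cleavage without collision energy. Look for 45 and 55 from 2-heptanone. The branched compound may favour 41, 43 or 59.

Next, bubble about three quarters of the air through pure water after the sieve, and allow at least eight minutes to recover 115. Fragment it in argon, starting near 20 V. If the products match your stabilised dry scans at the same source settings, and 58 is weak, that supports dissociative protonation.

Keep separate dry and humid references. The mechanism is inferred from few compounds, so make this comparison for both isomers.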